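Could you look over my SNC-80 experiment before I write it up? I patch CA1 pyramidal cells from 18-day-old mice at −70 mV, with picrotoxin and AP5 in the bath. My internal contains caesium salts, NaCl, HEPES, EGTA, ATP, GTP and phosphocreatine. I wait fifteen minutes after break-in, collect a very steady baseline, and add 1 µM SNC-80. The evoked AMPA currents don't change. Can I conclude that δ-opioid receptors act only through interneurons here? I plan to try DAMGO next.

Repeat the experiment with 100 µM spermine in your internal before concluding that. Your pipette washes out the polyamines that restrain calcium-permeable AMPA receptors, even at −70 mV, so the currents may have doubled while you waited. SNC-80, like tianeptine, appears to relieve that same block, and washout would hide its effect.

Keep both blockers, and stimulate from break-in, every 6–10 seconds at about 20% of maximum. Divide the mean amplitude at 10–15 minutes by the mean of the first 30 seconds. With spermine, this should be close to one. Then apply SNC-80 to an unpotentiated pathway and measure 10–20 minutes later. An increase of roughly half is plausible, and under picrotoxin it could not be GABA-A disinhibition.

Results vary between labs, so alternate the old and new internals to see whether this holds in your slices.

Be more cautious with DAMGO. Direct µ enhancement is contested, and some µ agonists only disinhibit even in undialysed cells. Add field recordings with and without picrotoxin. If picrotoxin abolishes the increase, favour disinhibition.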